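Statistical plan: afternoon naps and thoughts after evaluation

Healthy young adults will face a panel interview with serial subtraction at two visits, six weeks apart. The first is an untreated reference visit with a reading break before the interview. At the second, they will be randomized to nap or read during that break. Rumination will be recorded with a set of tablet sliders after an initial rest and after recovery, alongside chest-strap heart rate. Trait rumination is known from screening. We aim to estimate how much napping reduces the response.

This design places the whole treatment comparison at the second exposure, when there may be little to reduce. Among high ruminators, reliable increases over initial rest can go from around 40% to a few percent. Heart rate, stress and negative affect may still rise, so none will serve as proof of induction.

1. We will pilot both exposures, since the evidence comes from one laboratory's mostly young, female volunteers and may not transfer to sliders. If the second response is missing, we will drop the reference visit and randomize at first exposure.

2. Power simulations will include zero and negative mean changes, with second-visit reliable increases ranging from none to about one in eight.

3. We will add a rating immediately before the interview. Scores can decline beforehand, so a real rise may merely return someone to their initial level. We will keep the initial rating and match its rest period to recovery, since the added rating does not follow that standard rest.

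4. Against each baseline, we will compute the reliable change index, (post − pre) / (SD × √(2 × (1 − r))). SD is the baseline standard deviation and r is the reliability of the combined sliders. The denominator will be identical across visits.

5. We will tabulate indices above 1.96, below −1.96 and between, by visit, arm and trait group. Error alone yields about 2.5% per tail. Roughly a third of high ruminators may finish the second visit reliably below initial rest, which alone establishes neither reversal nor a benefit of sleep.

6. We will plot raw scores and compare baselines across visits. A higher second baseline would suggest that anticipation contributes to decreases.

7. If the reading arm shows near-chance increases and no mean rise against both baselines, we will conclude that the second visit says little about whether naps prevent induced rumination.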